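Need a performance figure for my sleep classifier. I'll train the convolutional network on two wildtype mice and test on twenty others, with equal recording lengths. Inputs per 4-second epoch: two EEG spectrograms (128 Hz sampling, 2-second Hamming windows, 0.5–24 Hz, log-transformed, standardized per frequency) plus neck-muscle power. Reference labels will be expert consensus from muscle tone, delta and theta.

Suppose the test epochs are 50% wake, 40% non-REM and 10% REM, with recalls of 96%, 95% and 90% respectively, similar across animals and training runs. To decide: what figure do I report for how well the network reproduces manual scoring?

Overall agreement is the sum of the recalls weighted by how common each state is: 0.50 × 0.96 + 0.40 × 0.95 + 0.10 × 0.90 = 0.95. Equal recording lengths make the pooled figure equal to the mean across mice, and testing on separate animals prevents leakage between neighbouring epochs.

One question is whether the method suits this material. Sleep staging grew up on human recordings, where long, stable bouts permit 30-second epochs. Mice switch states much faster, but 4-second epochs accommodate that. Their scoring relies on delta in non-REM, theta with atonia in REM, and muscle tone in wake. The 0.5–24 Hz band contains both rhythms, 2-second windows resolve them adequately, and neck-muscle power separates REM from theta-rich wake. Standardizing each frequency within a recording assumes a broadly similar mixture of states and spectra, which is reasonable for these wildtype animals. If two training mice were too unrepresentative, performance would vary across the twenty test mice, and it does not.

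Class imbalance could also flatter the result, since a classifier can score well while missing a rare state. Here REM recall is 90%, and weighting the states equally gives 93.7%, so the effect is only about one point. REM precision still needs stating separately, because a few errors from the larger classes can add appreciably to the REM calls. It could lie anywhere from 69% to 100% with these recalls.

The figure to report is 95% epoch-by-epoch agreement with expert consensus on twenty held-out wildtype mice, after training on two. It should be accompanied by the three recalls, the balanced accuracy of 93.7%, the spread across animals and the confusion matrix, with a statement of how any disputed or artefactual epochs were handled. Cohen's kappa will be about 0.91. This is a fair measure of how well the network reproduces manual scoring under these recording conditions.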